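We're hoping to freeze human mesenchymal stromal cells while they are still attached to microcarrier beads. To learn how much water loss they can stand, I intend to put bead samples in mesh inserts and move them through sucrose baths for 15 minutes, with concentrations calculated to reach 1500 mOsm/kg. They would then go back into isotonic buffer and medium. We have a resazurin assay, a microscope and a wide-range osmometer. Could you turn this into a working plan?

Include salt baths alongside the sugar. For adherent bovine pulmonary artery endothelial cells, a 15-minute sucrose exposure leaves fewer viable cells than NaCl at the same calculated osmolality. Results vary among labs, and whether this carries over to stromal cells on beads is unsettled. If it does, your limit would depend partly on the solute you happened to choose.

1. Make both solutions in isotonic HEPES-buffered saline containing calcium and magnesium. For 1500 mOsm/kg, start with about 375 g sucrose or 38 g NaCl per kilogram of water in the buffer. Prepare a pair at 2000 too, and adjust each pair until the osmometer readings match.

2. Load replicate inserts with similar amounts of beads. Take a resazurin viability reading from each, rinse away the dye and photograph the beads.

3. Give each insert 15 minutes in sucrose, NaCl or isotonic buffer, then return it to isotonic buffer. Keep transfers and rinses identical. Photograph again, since resazurin cannot tell a detached cell from a dead one.

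4. Culture for 24 hours and repeat the assay. Yield is each insert's final-to-initial signal ratio divided by the mean ratio for the isotonic controls.

5. If the yields agree, continue with either solute over that range, still measuring osmolality. If they differ and the beads have shed cells, first try slower, gentler transfers and see whether the difference closes.

6. If a gap remains in either direction, run both solutes from 500 to 4000 mOsm/kg in increments of 500.

7. Pick an osmolality below the point where yield drops appreciably. Isotonic osmolality divided by this value estimates the smallest permitted fraction of the cell's osmotically active, or shrinkable, volume.

Wherever the curves separate, use the more damaging solute to set that value, and confirm it by taking a batch of beads through your entire cryoprotectant protocol.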